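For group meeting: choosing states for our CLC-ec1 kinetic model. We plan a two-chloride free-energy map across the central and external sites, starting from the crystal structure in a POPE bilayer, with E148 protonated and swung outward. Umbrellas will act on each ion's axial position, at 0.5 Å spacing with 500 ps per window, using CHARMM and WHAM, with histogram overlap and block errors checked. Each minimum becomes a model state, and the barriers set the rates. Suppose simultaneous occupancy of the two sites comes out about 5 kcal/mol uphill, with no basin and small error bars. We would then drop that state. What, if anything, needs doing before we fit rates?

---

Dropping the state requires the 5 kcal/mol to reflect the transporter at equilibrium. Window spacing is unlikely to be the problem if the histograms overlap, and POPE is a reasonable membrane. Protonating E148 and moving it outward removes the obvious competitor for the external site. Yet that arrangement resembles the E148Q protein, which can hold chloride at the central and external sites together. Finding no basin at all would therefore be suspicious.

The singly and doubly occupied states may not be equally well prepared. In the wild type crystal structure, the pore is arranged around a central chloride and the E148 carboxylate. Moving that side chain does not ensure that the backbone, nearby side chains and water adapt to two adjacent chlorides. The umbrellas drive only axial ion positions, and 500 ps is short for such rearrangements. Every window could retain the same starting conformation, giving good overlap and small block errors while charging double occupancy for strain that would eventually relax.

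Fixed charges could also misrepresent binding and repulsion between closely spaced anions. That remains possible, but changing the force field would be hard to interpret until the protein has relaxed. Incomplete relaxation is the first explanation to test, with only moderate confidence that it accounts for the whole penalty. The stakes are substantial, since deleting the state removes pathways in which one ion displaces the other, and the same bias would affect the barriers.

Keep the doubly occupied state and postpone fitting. Which slow coordinate should then be controlled? Biasing only the ions assumes that everything else equilibrates within 500 ps, and inspecting only the side chains that touch chloride would assume that the rest are irrelevant. Yet these sites are built partly from backbone amides. A side chain pointing away from the pore could reorient its own amide when it changes rotamer, and buried rotamers flip slowly.

The residue and the direction are a finding from simulation experiments on this protein, resting on limited evidence, beyond what the setup implies. The torsion is χ1 of F357, whose amide lines both sites. Near the crystallographic −160°, double occupancy is stable, whereas near −70° it is unstable and ion movement faces much higher barriers. Left free in short windows, it gives unequilibrated mixtures that can erase the basin. A crystal start is no protection, because the preferred rotamer changes with occupancy.

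Plot that torsion window by window, then recompute the map twice, restraining χ1 near −160° or −70° in every window, just stiffly enough to prevent flips. Run WHAM separately for each. Also compute the torsional free-energy profile with the sites empty, singly occupied and doubly occupied, since the two maps have unrelated energy zeros. Fit rates only after that, with states defined by both occupancy and rotamer.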